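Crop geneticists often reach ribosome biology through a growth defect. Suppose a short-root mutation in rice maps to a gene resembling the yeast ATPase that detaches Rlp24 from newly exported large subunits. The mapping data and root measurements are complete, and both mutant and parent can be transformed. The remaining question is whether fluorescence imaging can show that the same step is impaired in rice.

A good reporter of failed release is nearly absent from the healthy cytosol. This property outweighs being the enzyme's direct substrate. The Arabidopsis version of Rlp24 illustrates why: RPL24C-YFP is abundant in the cytosol beforehand, and blocking its release lowers that signal instead of raising it as in yeast or human cells. A growing bound pool can be concealed within a shrinking total.

For rice, build the equivalent of YFP-NOG1-1, a nucleolar factor expected to remain on particles until the substrate leaves. Verify that parental roots have a dark cytosol and that 10 µg/mL leptomycin B holds the fusion in the nucleus. Then image both genotypes identically, scoring an increase in mean cytosolic intensity after background subtraction. Variation among parental roots sets the threshold.

Support in plants is limited, and the order of release comes from yeast, so the rice result needs biochemical backing. Separate cytosolic 60S particles on sucrose gradients and compare mass spectrometry intensities normalized to total signal. Joint enrichment of the RPL24C, NOG1-1 and BUD20 homologs supports the proposed block.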